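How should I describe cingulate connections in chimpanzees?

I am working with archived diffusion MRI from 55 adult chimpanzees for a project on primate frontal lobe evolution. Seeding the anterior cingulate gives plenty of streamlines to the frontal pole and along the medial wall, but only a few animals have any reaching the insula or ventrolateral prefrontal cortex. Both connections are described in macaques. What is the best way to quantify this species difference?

A quick comparison would claim that chimpanzees have lost connections that your tracking may simply have missed. In humans, these fibers cross the cingulum, forceps minor and anterior thalamic radiation. Those large front-to-back bundles dominate the fiber orientation distributions (FODs) and carry streamlines off course. Drawing more samples leaves that bias in place.

Look at the white matter lateral to your seed. If its FODs also run mainly front to back, try weighting directions by their consistency across animals.

1. Outline the crossing on a chimpanzee template. The human recipe uses the coronal slice at the anterior tip of the cingulate sulcus. Draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface, raise a square on it, and extend that equally forward and backward into a cube. Retain the white matter, and confirm that it covers the crossing in your species.
2. Register the animals so that both positions and orientations correspond. Exclude badly aligned voxels, especially beside cortex.
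3. Sample a few hundred common directions, and calculate the between-animal standard deviation of amplitude for each voxel and direction.
4. In each animal's native space, within that region only, use F′(v,d) = F(v,d) / SD(v,d). Faint directions that vary little now compete better. As untested precautions, floor near-zero deviations and rescale each voxel to its original total. Refit spherical harmonics if you use MRtrix.
5. Rerun anatomically constrained tracking without changing its settings. Take densities from probabilistic tracking and examine trajectories deterministically.

Believable routes will cross laterally and turn back through the extreme capsule, as macaque tracers show. Expect more medial–lateral probability and mainly insular and ventrolateral gains, since an even increase suggests flattened FODs.

This is an extrapolation from limited human evidence, and it is untested with multi-tissue deconvolution. Check different floors and separate halves of your sample, and show corrected and uncorrected results before claiming any evolutionary difference.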